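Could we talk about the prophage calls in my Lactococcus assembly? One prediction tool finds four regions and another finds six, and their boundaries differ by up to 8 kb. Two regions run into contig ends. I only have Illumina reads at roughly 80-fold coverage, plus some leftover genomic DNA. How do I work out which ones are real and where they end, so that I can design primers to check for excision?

Treat the shared calls as your strongest candidates, and define their ends by attachment sites, since predicted boundaries are only approximate.

1. Annotate all the regions with Pharokka or similar. An integrase plus packaging, capsid, tail and lysis genes suggests an intact prophage. Shorter regions may be remnants or satellites, which can still excise.
2. Align each region and its flanks to a close Lactococcus genome with an empty site. Look for a short direct repeat at both ends, one usually beside the integrase.
3. Inspect the contig ends in Bandage, because the two broken regions could be one prophage. Confirm joins by PCR.
4. Remap your reads and look for split reads or discordant pairs spanning attP or attB. At 80-fold coverage, finding none does not exclude rare excision.
5. Place a host primer and an outward-facing phage primer about 200 to 400 bp either side of each boundary, in unique sequence. The host pair detects the empty site, the phage pair detects circles, and mixed pairs provide integrated controls. Sanger sequence the products.

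Try your leftover DNA first, as spontaneous excision is often detectable. If it is negative, extract DNA two hours after treating early exponential cells with about 1 µg/mL mitomycin C. If the contig ends remain ambiguous, Nanopore sequencing is the quickest fix, provided the DNA is not badly sheared.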